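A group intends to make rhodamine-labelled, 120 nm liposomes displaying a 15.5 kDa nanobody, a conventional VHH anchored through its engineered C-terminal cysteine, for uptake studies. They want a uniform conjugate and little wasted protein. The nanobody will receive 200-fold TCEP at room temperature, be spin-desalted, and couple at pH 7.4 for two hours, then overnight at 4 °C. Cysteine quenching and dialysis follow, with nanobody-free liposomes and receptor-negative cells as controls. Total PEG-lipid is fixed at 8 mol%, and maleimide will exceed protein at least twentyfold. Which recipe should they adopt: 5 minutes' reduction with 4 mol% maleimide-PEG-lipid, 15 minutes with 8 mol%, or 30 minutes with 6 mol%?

The engineered cysteine will probably start out capped by a small thiol or tied up in a nanobody dimer. Either way, that disulfide sits on an exposed tail. If the protein is at tens of micromolar, a 200-fold excess means millimolar TCEP, which should open most such bonds within a few minutes. The structural disulfide of a conventional VHH is buried and reacts much more slowly. Even thirty minutes might leave it largely intact, but extra time offers diminishing returns at the tail while increasing the risk of internal thiols and mixed attachment sites.

Would more maleimide save protein? Roughly half may face the liposome interior, and some will hydrolyse at pH 7.4, but a twentyfold excess still supplies about ten accessible groups per nanobody at the start. With two hours at that pH and an overnight continuation, 4 mol% should be ample. Since total PEG-lipid is fixed, going to 6 or 8 mol% adds no steric protection. It mainly creates more opportunity for slow reaction with lysines and leaves more hydrolysed or cysteine-capped groups on the surface. The nanobody-free liposomes and receptor-negative cells would reveal any resulting background uptake, so no further control is needed, but there is little reason to invite it.

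What could erode that comfortable excess is TCEP carried through the spin column, because it also reacts with maleimide. Just a few percent of 200 equivalents would consume a substantial share of the ten accessible ones. Better removal addresses that directly, at the price of a modest protein loss. Reoxidation of the freed cysteine is less worrying, since the protocol goes straight from desalting to coupling, and a single reactive thiol per nanobody gives little scope for bridging liposomes.

They should adopt five minutes' reduction with 4 mol% maleimide-PEG-lipid. A little protein may remain unreduced, but this recipe best favours a uniform conjugate and is unlikely to sacrifice much yield. If they are working near the twentyfold minimum, I would pass the protein through a second spin column immediately before coupling.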